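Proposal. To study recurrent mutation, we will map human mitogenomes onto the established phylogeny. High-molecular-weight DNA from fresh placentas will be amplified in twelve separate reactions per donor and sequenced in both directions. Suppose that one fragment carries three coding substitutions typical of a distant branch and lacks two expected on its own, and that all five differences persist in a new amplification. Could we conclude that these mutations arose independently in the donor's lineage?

Review. Readers may think first of chemical damage mimicking mutation, which is improbable with intact DNA from fresh tissue.

The weakness is that a finding is being called unusual relative to a background which was prepared separately and never verified. Such a claim needs the finding to be real and the background to come from the same source. Replicating the finding establishes only the first. If the background has been exchanged, something perfectly ordinary will look remarkable every time it is measured.

The other eleven fragments supply that background here. Were they another donor's, the five differences would simply be the normal state of this donor's true branch. You would count five mutational events that never occurred and overestimate recurrence. In most mixed assemblies the isolated fragment is the foreign one, but its survival on repetition should turn attention to the rest.

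The conclusion would therefore not follow, since the anomalous fragment may be all that you have from the correct placenta. Commit to testing both sides of any such conflict from the original extract. Sequence a new product spanning the anomalous fragment and its overlaps, together with at least one new background fragment containing sites that separate the branches. If the background switches branch, resequence the complete genome. If two lineages persist, investigate contamination or nuclear copies. Count the changes as private mutations only when fresh data from both sides reproduce and fit one lineage.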